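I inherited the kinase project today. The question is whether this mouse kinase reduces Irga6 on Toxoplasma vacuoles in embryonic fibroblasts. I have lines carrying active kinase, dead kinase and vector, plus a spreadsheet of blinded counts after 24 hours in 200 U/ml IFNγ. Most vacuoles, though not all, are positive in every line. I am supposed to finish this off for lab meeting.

The natural move is to count more coverslips and call it negative. But that would only sharpen a number that may be blind to the effect. So much IFNγ could make more Irga6 than the kinase can handle, and a vacuole with half its coat still gets a tick. Those unstained vacuoles don't reassure me either, since the positive fraction can plateau below 100%.

So I need a curve first: vector cells at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml for 24 hours, measuring Irga6 abundance and loading. Around 0.3 might be right, but the evidence for that window is slim, so I'll find my own.

Then I'll compare all three lines at the lowest reliable dose, another on the slope and 200, blotting for equal Irga6. I'll pick 20–40 vacuoles per condition by phase contrast and measure background-subtracted intensity at one unsaturated exposure. Each repeat gives me 1 − (active mean / control mean) per dose, with intervals across repeats.

For now, my slide will say that counts were unchanged at 200 U/ml and loading is unresolved.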